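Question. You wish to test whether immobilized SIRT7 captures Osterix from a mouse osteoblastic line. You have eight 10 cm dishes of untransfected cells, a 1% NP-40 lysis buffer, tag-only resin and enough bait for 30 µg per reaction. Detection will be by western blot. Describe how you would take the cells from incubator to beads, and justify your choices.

Model answer. The experiment asks an enzyme to recognise a possible substrate that has already been exposed to the same activity inside the cell. Product commonly binds more weakly than substrate, so earlier processing can hide a real interaction.

Much of the Osterix is probably deacylated by harvest. The antibody detects it regardless, so a strong input with little capture would be misread as evidence against binding. Neither harsher extraction nor inhibitor added at lysis restores a lost group.

Deacylation should therefore be inhibited in culture. Treat four dishes with 10 mM nicotinamide for 24 hours and four with vehicle. Lyse on ice, clarify, and incubate 500 µg portions with bait or tag-only resin overnight at 4°C, adding no NAD⁺. Wash five times. Express bound Osterix relative to the corresponding input, because treatment may alter abundance, and expect greater capture from treated cells.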